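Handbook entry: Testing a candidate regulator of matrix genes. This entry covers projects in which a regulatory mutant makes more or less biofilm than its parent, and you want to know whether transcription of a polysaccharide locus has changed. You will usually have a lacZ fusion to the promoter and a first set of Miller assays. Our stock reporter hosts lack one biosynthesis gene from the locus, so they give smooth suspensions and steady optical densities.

1. Put the same reporter into wild type, the regulator mutant, the matrix mutant and the double mutant. Stock hosts alone can mislead, because blocking synthesis can create a regulator effect that nearly vanishes in matrix-producing cells. Sharing the deletion does not guarantee that it cancels.
2. Grow all four together under biofilm-forming conditions, since effects can differ between standing and shaken cultures.
3. Homogenize whole cultures and compare aliquots, because clumps distort readings. If clumps remain, lyse thoroughly and normalize every strain to total protein.
4. Calculate the regulator's fold change and absolute difference in each background. Test whether the fold changes differ using the interaction term of a two-way ANOVA on log activity.
5. **Base conclusions about normal biofilms on the matrix-intact pair.** Stock hosts can substitute under these conditions if the backgrounds agree.
6. If only the matrix mutants show an effect, rebuild them to exclude secondary mutations. Report a persistent effect as background dependent.

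Evidence for this problem is narrow, so let your four strains show whether it applies.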